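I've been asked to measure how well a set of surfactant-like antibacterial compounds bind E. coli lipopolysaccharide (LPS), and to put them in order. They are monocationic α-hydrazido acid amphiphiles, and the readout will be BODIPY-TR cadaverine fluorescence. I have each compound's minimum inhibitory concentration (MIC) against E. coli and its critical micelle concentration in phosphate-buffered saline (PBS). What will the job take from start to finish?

The choice of doses matters most. My instinct is to dose high and reach a plateau, but with these compounds fluorescence increases to about the MIC and then decreases at two to three times the MIC. One analogue may lose about a quarter of its response while another loses far more, which would distort my order. The decrease can appear at half the critical micelle concentration, so that value gives me no safe ceiling.

First, I'll lay out a series for each compound from one eighth to four times its MIC, once with LPS and once without. The pattern is known for only a couple of related compounds, so I'll let each curve set its own limit.

Second, I'll prepare solutions of LPS at 20 µg/mL and probe at 4 µg/mL in PBS with 1 mM EDTA, and mix them into 50 mM Tris, pH 7.4. I'll stir for 2 hours at 37 °C, add compound and stir for 30 minutes more. Then I'll read with excitation at 580 nm and emission at 620 nm.

Third, I'll calculate 100 × (F − F0)/(Fref − F0). F is my sample, F0 is LPS and probe alone, and Fref is LPS and probe with 60 µg/mL colistin, which serves only to set the scale.

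Fourth, I'll look at each pair of curves. If the one with LPS rises or flattens and the one without stays level, I can use every dose. If there is a fall only with LPS, I'll work below the peak. If there is a fall without LPS as well, I'll reduce the doses or use another binding assay.

If I can't manage the paired series, I'll first try one eighth, one quarter, one half and one times the MIC, meaning 1, 2, 4 and 8 µg/mL for an MIC of 8 µg/mL. Low doses are readable, with a quarter of the MIC giving roughly 40% of colistin's response.

Finally, I'll report any falling points but omit them from binding fits, and I won't take a peak for saturation. I'll order the compounds by their rising responses at the same molar concentrations.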